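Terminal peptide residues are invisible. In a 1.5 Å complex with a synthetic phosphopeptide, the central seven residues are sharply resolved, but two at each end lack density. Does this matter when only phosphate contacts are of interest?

No, this is normal and shouldn't affect your analysis. The ends of bound peptides often extend beyond the binding site and adopt many conformations, so their density averages away. Seven sharp residues at 1.5 Å are plenty to describe the phosphate contacts, provided the phosphorylated residue is among them.

I'd finish the model this way:

- Build only the residues you can see, rather than adding the others at zero occupancy. Leave the last modelled residue without a terminal OXT atom, since the chain continues.
- Include the waters around the phosphate, as they often bridge it to the protein. Direct hydrogen bonds will mostly be about 2.5 to 3.2 Å.
- Display symmetry mates to check that no crystal neighbour contributes to the site.
- Calculate an omit map with the peptide removed for your figure. A polder map helps if bulk solvent obscures the weaker edges.

Deposit the full sequence of the synthesised peptide, and state that two residues at each end were not modelled for lack of density.

The missing residues would only become relevant if you went on to explain affinity or selectivity, because disordered flanks can still contribute, particularly when charged. Comparing the binding of the full peptide with that of the seven-residue core would test that.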